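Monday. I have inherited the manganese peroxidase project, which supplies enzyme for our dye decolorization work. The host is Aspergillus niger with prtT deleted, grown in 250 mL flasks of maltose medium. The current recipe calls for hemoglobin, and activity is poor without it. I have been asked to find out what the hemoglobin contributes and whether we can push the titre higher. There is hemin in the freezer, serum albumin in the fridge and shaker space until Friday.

I need soy protein and skim milk in this run above all. Neither supplies heme, yet either can match hemoglobin, even in a prtT deletion. Albumin is handy, but it gives only a small part of that gain. If it were my only protein control, I could blame heme for a gap that another protein would close.

I'll autoclave 50 g/L stocks for 15 minutes, then use soy at 5 g/L and milk at 7.5 g/L. Hemoglobin gets filtered, since autoclaving could cost me half the titre or more. I also need plain, hemin-only and milk-plus-hemin flasks, with 5 g/L casamino acids everywhere to help account for nutrition. I'll start at 25 °C, pH 4.5 and 200 rpm and sample daily through Friday.

After subtracting blanks, I'll divide each protein's gain over plain medium by hemoglobin's gain, matching day and protein dose. About one or more means I don't need added heme.

Hemin may do nothing, but other labs' experience is mixed. I should make it fresh and see what our strain does before ruling it out.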